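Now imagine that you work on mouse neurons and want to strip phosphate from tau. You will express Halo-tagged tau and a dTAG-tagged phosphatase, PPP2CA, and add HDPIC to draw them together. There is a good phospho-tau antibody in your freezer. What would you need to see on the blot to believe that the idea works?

You would need phospho-tau divided by total tau to fall with the compound, and not when you substitute the inactive H118Q enzyme. Actin won't do as the denominator, because losing tau also dims the phospho-band. In U2OS cells, HDPIC depletes TFEB-Halo without giving its dephosphorylation shift. That may or may not carry over to tau, so give neurons lacking the tagged phosphatase vehicle or your top dose for the full treatment time. Compare total tau, smear included, against a loading control. If tau is preserved and the ratio passes your controls, keep the pairing.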